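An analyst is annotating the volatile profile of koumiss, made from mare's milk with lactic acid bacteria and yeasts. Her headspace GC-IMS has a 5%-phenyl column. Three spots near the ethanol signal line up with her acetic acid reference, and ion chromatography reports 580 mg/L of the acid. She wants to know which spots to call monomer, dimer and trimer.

Start from what makes a spot: every ion arriving at those coordinates contributes. On some instruments, ethyl acetate contributes at two acetic acid positions and diacetyl at a third. Koumiss can contain both. Meanwhile, the acid's contribution can be undetectable in dairy even around 700 mg/L. The whole pattern could thus arise without any acid signal.

Two tests follow. First, inject the acid, both aroma compounds and ethanol one at a time. Findings vary between laboratories, and her instrument may separate them all. Second, keep the acid while reducing the rivals, using a comparable fermented milk with little yeast activity and at least 580 mg/L. If the spots vanish, acid is an unlikely source. She should then tentatively assign only those matching her ester or diacetyl references, mention the overlap, and quote the acid from ion chromatography.

Where diacetyl and acid coincide, a polar column or a drift tube around 120 °C may part them, which she should verify with standards and koumiss. Monomer, dimer and trimer labels come last.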